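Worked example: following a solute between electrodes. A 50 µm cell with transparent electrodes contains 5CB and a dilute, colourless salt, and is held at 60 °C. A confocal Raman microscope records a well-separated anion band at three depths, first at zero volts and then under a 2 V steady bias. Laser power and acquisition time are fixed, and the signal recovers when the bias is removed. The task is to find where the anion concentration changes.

Before dividing intensities, ask whether the voltage changes the optical path. In a nematic it does, because the director turns and the light meets a different refractive index. The focus then shifts and distorts by an amount that depends on depth, and each spectrum must be normalised to a polarisation-insensitive band of the liquid crystal.

This sample, however, is at 60 °C, well above the clearing point of 5CB at about 35 °C. It is an isotropic liquid with no director to switch. So small a voltage induces negligible birefringence, and moving a dilute salt barely alters the index. The microscope therefore samples the same volume with the same efficiency in both states.

The ordinary calculation applies. Subtract the baseline, integrate the anion band and calculate c_on/c_off = I_on/I_off at each depth. Any fixed loss of signal with depth cancels in this ratio. Repeat the cycle to estimate the uncertainty, and read values above one as accumulation and values below one as depletion, averaged over the focal volume.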